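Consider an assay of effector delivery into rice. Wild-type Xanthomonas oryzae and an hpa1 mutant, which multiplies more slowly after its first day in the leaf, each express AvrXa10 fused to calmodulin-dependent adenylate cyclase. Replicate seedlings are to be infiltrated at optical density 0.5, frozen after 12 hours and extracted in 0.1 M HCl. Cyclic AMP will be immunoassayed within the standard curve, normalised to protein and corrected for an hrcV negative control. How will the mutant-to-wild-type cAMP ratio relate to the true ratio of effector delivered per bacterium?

The cyclase is essentially inactive without calmodulin, which plant cells contain and bacteria lack. Fusion protein left in the bacteria or released between cells therefore makes almost no cAMP, whereas protein delivered into rice cytoplasm makes a great deal. Freezing and acid extraction stop the reaction, and subtracting the hrcV value removes the background that is independent of type III secretion. The remaining signal reflects the total effector delivered.

That total depends on both delivery per bacterium and the number of bacteria. Because the protein used for normalisation is overwhelmingly from the plant, it does not correct for bacterial numbers, so we should ask whether the mutant's slower growth could lower its signal.

For that to happen, the populations would have to diverge before sampling. Both strains enter at the same density, however, and the leaves are frozen at 12 hours, while the mutant falls behind only after the first day. Twelve hours also allows at most a few divisions for either strain. The growth defect would matter in leaves sampled after several days, but here the cAMP is produced in response to essentially equal populations.

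The corrected mutant-to-wild-type cAMP ratio will therefore approximate the true ratio of effector delivered per bacterium, within experimental scatter. If the mutant gives 30% of the wild-type signal, each mutant cell has delivered, on average, roughly 30% as much AvrXa10.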